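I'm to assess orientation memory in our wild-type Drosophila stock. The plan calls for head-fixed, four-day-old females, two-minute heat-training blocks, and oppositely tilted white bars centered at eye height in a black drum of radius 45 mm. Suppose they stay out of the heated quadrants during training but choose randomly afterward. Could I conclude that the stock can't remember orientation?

I'd be judging a whole ability from one band of the retina. Memory can depend on where a cue appears even when seeing it and fleeing punishment hardly do, so failure at one location says little about the others.

On black, eye height can be a poor location for fly conditioning, for no known reason. My score could be misleadingly low, and I'd discard a usable stock.

Patterns on this background should start 10–20° above the eye's equator. I'll try +20°, putting the centers about 16 mm above the eye, and level each head under a scaled eyepiece. For orientation that optimum is only a trend, so I'll also test separate flies from −20° to +30° in 10° steps. I'll judge the stock on fresh flies at whichever height gives the best heat-off preference.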